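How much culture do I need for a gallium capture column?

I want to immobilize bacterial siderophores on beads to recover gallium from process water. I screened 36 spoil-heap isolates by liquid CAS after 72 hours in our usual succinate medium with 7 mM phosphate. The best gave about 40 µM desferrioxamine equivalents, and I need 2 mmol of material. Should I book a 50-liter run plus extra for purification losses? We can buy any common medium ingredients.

Your arithmetic is right, but wait before booking, because both the strain and the titer could change. Some strong producers make almost nothing on succinate, so your best candidate may be among the rejects. Switching everything to glucose would hide others, including certain pseudomonads. Rescreen all 36 on both.

1. Raise precultures in rich medium, wash them three times in saline, and transfer them to M9-type medium with no iron added.
2. Give every isolate separate, simultaneous cultures on 20 mM glucose and on succinate (30 mM supplies equal carbon). Include a third substrate, such as 5 mM benzoate, if you can. This step matters most.
3. Try several isolates at about 70 mM phosphate and at your 7 mM, recording biomass and final pH. Reduced phosphate protects the assay but can lower yield by nearly two thirds. Adopt full strength if it gives more.
4. Sample on days 3, 5, and 9, because titers can rise late or peak and decline.
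5. Dilute full-phosphate supernatants and uninoculated medium fivefold in water, or further to reach the linear range. Make desferrioxamine B standards in equally diluted medium, and verify that this medium reads like water with the reagent. Return to low phosphate if weak signals disappear.
6. Add CAS reagent and read at 630 nm when stable. Convert (blank − sample)/blank with the standard curve and multiply by the dilution factor.
7. Rank isolates by their best titer, treating close values as ties. Also plate them on CAS agar. Poor liquid growth, or a halo despite a negative supernatant, earns an isolate another medium.
8. Try 0.2–1% iron-free casamino acids on the finalists, since this may raise output further.

Now divide 2 mmol by the winning titer and by your fractional purification recovery. Leave a margin, because desferrioxamine equivalents are semiquantitative. Before scaling up, measure gallium binding directly on a small batch of beads. Even a gallium-substituted CAS assay may not predict capture after immobilization.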